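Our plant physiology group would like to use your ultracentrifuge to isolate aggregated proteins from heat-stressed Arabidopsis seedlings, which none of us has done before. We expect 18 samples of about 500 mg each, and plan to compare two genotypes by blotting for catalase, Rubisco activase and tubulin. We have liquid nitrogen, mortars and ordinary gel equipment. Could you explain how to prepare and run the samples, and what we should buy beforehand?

The usual approach is to grind frozen tissue, clear the debris, then pellet and wash the aggregates. Pilot it first with heated and unheated wild type.

1. Grind each sample in liquid nitrogen and add 2 mL of cold 50 mM HEPES pH 7.5, 150 mM NaCl, 1 mM EDTA, 1% Triton X-100, 2 mM DTT and protease inhibitors.
2. Leave on ice for 30 minutes to dissolve membranes and depolymerise microtubules, which would otherwise mimic aggregates.
3. Filter through Miracloth and clear twice at 2,000 × g for 5 minutes. Equalise protein concentrations, saving some input and the debris, which can trap large aggregates.
4. Spin at 100,000 × g for 30 minutes at 4°C, keeping the supernatant. Mark each tube's outer side, as pellets may be invisible.
5. Resuspend in buffer and respin, repeating if still green.
6. Dissolve in 100 µL of 8 M urea, 2% SDS and 50 mM DTT at room temperature.
7. Blot input, supernatant and pellet, loading pellets by equal volume and expressing each relative to its input.

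Buy those reagents, a protein assay compatible with detergent and DTT, three Arabidopsis-validated antibodies and secondaries. Check with us before ordering tubes, since the rotor determines type, fill volume and batch size, and we can cover balancing then.

Include unheated controls for both genotypes, with at least three biological replicates, and mix groups across runs. Heat should shift Rubisco activase clearly into the pellet in your pilot. Strong tubulin in the unheated pellet may be surviving microtubules, whose loss with heat could mask aggregation. If you see it, strengthen the salt and detergent washes until it clears, checking that heated pellets still retain Rubisco activase.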